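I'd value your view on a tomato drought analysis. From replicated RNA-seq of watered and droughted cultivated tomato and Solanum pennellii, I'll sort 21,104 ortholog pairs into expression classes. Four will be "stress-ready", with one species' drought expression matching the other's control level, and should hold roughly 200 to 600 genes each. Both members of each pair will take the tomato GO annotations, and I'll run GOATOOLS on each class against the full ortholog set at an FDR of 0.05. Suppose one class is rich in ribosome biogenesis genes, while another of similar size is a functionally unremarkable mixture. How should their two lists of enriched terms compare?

I first wonder whether any list of a few hundred tomato genes would return much the same terms, simply through chance or uneven annotation. The test compares each term's frequency in the class with its frequency among the 21,104 orthologs, so a heavily annotated function is already common in the background and gains no automatic advantage. Giving both members of a pair the tomato annotations also keeps the comparison consistent, provided each pair is counted once.

To put rough numbers on it, if ribosome biogenesis covers 1.5% of the background, I expect six such genes in a class of 400. A random list might contain nine or ten, which would not survive correction across thousands of terms. A class containing 30 would be fivefold enriched, with a p-value around one in a trillion. Chance is nowhere near large enough to make those lists look alike.

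I also consider that genes must be expressed to enter a class, whereas the full ortholog set includes silent ones. That can favour housekeeping functions. If three quarters of the orthologs were eligible, though, the inflation would be at most about 1.3-fold. This could push a few very broad terms over the threshold, but it could not create a strong, specific ribosome signal. Repeating the test against expressed orthologs would settle any marginal terms.

I therefore expect clearly different lists. The ribosome-rich class should return a cluster of strongly significant terms, such as ribosome biogenesis, rRNA processing, ribonucleoprotein complex biogenesis and nucleolus. The unremarkable class should return nothing, or at most a few weak, general terms. I would describe the first cluster as one biological theme, because nested GO terms share many of the same genes, and read the short or empty second list as the correct result for a functionally mixed class.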